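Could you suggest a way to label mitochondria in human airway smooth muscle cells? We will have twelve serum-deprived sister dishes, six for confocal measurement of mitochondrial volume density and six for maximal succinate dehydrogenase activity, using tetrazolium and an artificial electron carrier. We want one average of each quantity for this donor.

Combining a label with a functional assay always makes me pause, because labels can disturb function. EdU, used to mark new DNA, can itself impede replication in a yeast chromatin mutant. Likewise, MitoTracker Green at 200 nM for 15 minutes lowers your enzyme's rate, despite washing and the carrier. That is why same-cell work uses matrix-targeted GFP, which spares activity as far as can be detected, though it gives higher volume densities.

But the dye has to be in the cells whose activity is measured. Yours are in separate dishes, and you need only averages, so ordinary staining is right. Give the six imaging dishes 200 nM MitoTracker Green for 15 minutes, wash, and collect 0.5 µm slices. Deconvolve, threshold, and divide mitochondrial volume by cell volume. Assay the other six as planned.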